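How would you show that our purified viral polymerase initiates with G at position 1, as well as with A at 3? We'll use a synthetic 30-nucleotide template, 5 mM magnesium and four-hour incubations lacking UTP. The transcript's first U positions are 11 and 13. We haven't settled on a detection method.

You're distinguishing close relatives, and size alone can assign two of them the same identity. Protein chemists face this when a six-subunit complex elutes from a column like the four-subunit one they expected.

Here, the upstream start gives a 10-mer. But omission doesn't always halt the enzyme, and downstream RNA continuing to the second stop is a 10-mer as well. That band could seem to prove upstream initiation when the true contribution is anywhere from all of it to none.

Choose detection that identifies the first nucleotide. Set up one reaction with γ-32P ATP and one with γ-32P GTP, each with an inactive-enzyme control and no phosphatase step. An ATP-labeled 10-mer exposes read-through. A GTP-labeled one supports upstream initiation, and you need both lanes to recognise a mixture.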